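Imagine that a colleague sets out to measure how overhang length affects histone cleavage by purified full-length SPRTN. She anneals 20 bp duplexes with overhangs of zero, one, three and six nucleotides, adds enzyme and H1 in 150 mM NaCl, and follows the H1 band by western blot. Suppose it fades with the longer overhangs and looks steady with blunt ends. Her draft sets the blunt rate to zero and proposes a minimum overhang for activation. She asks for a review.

The proposed minimum depends on the blunt duplex being inactive, and the blot alone does not establish that. In these conditions, blunt 20 bp DNA activates SPRTN to release about 2 kDa from H1's labelled C-terminus. A 3-nucleotide overhang makes cleavage faster, but it is not required. Her blot might be counting trimmed H1 as intact, though there is no direct evidence yet that blots do so. I would ask for the following work.

1. She should make H1 with Cy5 on an added C-terminal cysteine, so that the clipped piece carries the signal. Size exclusion and buffer exchange will remove the free dye.

2. She should purify every annealed duplex, since stray single strands would contribute cleavage of their own.

3. Reactions should contain 1 µM labelled H1, 2 µM SPRTN and 2.7 µM DNA in 25 mM Tris-HCl pH 7.4, 150 mM NaCl and 0.5 mM TCEP. She should sample for two hours at 30°C, alongside controls lacking DNA or containing inactive enzyme.

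4. The gel must keep a 2 kDa peptide, and Tris-Tricine is a sensible first attempt. She should halt the run before the front leaves and scan the whole unstained gel. Any product that builds up beyond the controls counts.

5. She should also blot the no-DNA, blunt and 3-nucleotide samples. If blunt-end activity appears only by fluorescence, she should move the series to fluorescence. If the blot shows it too, she can keep blotting. If neither shows it while the overhang works, she can call this duplex inactive toward H1 here. If the overhang fails as well, the enzyme and gel need troubleshooting.

6. For each DNA, she should normalise the full-length signal to time zero and fit F(t) = P + (1 − P)exp(−kt), where P is the plateau and k is the rate constant.

She should then redraw the figure as k against overhang length, using the measured blunt value as its first point.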